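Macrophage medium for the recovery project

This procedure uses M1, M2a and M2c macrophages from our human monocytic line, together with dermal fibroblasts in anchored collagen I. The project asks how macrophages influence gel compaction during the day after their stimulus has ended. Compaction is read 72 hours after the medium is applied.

Conditioned medium represents the period in which it was collected. With at least one monocytic line, subsets give different compaction from first-day medium, but show no clear differences after washout. A general comparison of subsets therefore needs both collections and polarising-agent controls. This project concerns only the period after stimulation, so the ordinary washout is correct.

1. Polarise for 24 hours and discard the medium, because its contents predate the period of interest.
2. Wash thoroughly, because leftover LPS plus IFN-γ would affect the gels directly.
3. Refeed without agents and harvest 24 hours later, which captures the secretions that the project asks about.
4. Keep serum at 10% in every group, because extra serum raises compaction.
5. Include plain-medium gels, because late medium can reduce compaction even when the subsets resemble each other.
6. Measure the gels at 72 hours, and report each subset against plain medium as its effect after stimulus withdrawal.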